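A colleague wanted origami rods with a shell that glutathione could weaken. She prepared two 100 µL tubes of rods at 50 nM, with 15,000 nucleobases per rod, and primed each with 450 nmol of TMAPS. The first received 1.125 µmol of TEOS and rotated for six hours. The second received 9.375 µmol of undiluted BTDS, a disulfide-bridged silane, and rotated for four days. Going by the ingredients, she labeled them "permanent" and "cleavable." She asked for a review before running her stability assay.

Her labels are reasonable, and she should proceed. Naming a coating after its ingredients becomes misleading when TEOS and a bulky silane share a reaction. There, even a minority of TEOS can leave a shell that withstands reduction, probably because it builds its network first. Her TEOS and BTDS went into separate tubes, so that competition could not occur. The TMAPS in both tubes is simply the usual primer.

The amounts are also right. Multiplying 50 nM by 100 µL and by 15,000 gives 75 nmol of nucleobases per tube. She therefore used a sixfold excess of TMAPS, a 15-fold excess of TEOS, and a 125-fold excess of BTDS. The large dose and four-day rotation allow for the slow growth of BTDS coatings.

She can run the assay in the ordinary way.

1. Purify both batches and set aside some bare rods as a control.
2. Divide each batch, and incubate one half with fresh 10 mM glutathione and the other without it for three hours.
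3. Wash all the portions.
4. Place them and the bare rods in magnesium-free Tris-acetate-EDTA for at least three hours.
5. Examine everything on a gel or by electron microscopy.

The labels are confirmed if the bare rods and the reduced BTDS rods fall apart while all the others survive. Some silica may remain after reduction, so the deciding observation is loss of protection. If the unreduced BTDS rods also fall apart, the shell was inadequate, and she should raise the dose and lengthen the reaction.

Experience with these coatings varies between laboratories, so she should treat the labels as provisional until this assay confirms them on her rods. Nothing in her preparation needs to be redone beforehand.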